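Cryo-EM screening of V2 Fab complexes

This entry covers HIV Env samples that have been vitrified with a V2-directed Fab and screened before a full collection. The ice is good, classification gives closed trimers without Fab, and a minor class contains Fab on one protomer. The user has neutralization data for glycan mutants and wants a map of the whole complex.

1. Look for improved neutralization without N156. This suggests that the Fab needs open, assembled trimers, so bound protomers need not mean destruction.
2. If you find it, introduce N156Q, retaining other stabilization. Loosening the apex can reveal complexes that longer collection would miss.
3. Verify PGT145 binding before affinity purification, because some N156 mutants lose it. Otherwise, consider 2G12 if it binds.
4. After size exclusion, confirm intact trimers by EM before adding Fab, since non-native particles may increase.
5. Screen against the parent, because support comes only from limited negative-stain work.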